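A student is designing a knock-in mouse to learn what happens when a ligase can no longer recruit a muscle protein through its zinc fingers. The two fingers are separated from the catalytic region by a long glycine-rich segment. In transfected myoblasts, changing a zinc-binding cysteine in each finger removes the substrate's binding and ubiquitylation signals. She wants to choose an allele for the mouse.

Those cysteines hold the fingers together, so the mutant probably carries unfolded domains.

1. Why is choosing this allele premature? Damaged fingers could inhibit a ligase that recruits its substrate without them, so she might misattribute the mouse's phenotype.

2. What should she build first? She should delete precisely both fingers and retest binding and ubiquitylation in cells. The glycine-rich segment must stay, because it may support recruitment.

3. How does that guide her choice? Retained activity at wild-type expression undermines the mouse's premise. Lost activity warrants boundary and folding checks before proceeding.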